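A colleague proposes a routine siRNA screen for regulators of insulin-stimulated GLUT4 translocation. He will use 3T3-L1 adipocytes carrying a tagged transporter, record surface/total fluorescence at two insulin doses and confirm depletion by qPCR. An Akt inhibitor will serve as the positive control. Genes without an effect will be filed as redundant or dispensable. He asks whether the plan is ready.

The weak point is the treatment of negatives. Tagged GLUT4 in at least one 3T3-L1 line responds weakly to most knockdowns and barely follows the endogenous protein, at either submaximal or maximal insulin. That same line has undiminished sensitivity to acute Akt inhibition, so his positive control would not expose the problem. Nor would checking expression or fractionation, since its total GLUT4 is only roughly doubled and distributes normally. Poor depletion is an unlikely cause, because surface transferrin receptor responds much as it does in parental cells.

I recommend moving the screen to parental adipocytes. After transfection, he should serum-starve them for 2 h in bicarbonate-buffered medium and treat for 20 min with 0, 0.5 or 100 nM insulin. Live cells then get LM048 at 10 µg/ml for 2 h at 4°C, followed by 4% paraformaldehyde and a fluorescent anti-human secondary antibody. He must also measure total GLUT4 before describing any hit as a trafficking defect, as having less transporter can reduce staining too.

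This assay catches most known regulators, but has blind spots. Akt1/2 knockdown actually shows up more strongly in the reporter at submaximal insulin, which makes it a poor choice for vouching for his line.

If throughput demands the reporter, he should run a pilot first:

1. Seed both lines on a single plate and transfect with non-targeting, Rab10 or Trarg1 siRNA.
2. Assay with and without 100 nM insulin, repeating the experiment three times.
3. Co-stain surface transferrin receptor, and resolve transfection before continuing if the responses differ.
4. Compare surface/total ratios, from endogenous GLUT4 in the parental line and from the tags in the reporter.

A parental decrease that the reporter fully reproduces would allow provisional use for trafficking, with important negatives retested in parental cells. Without that result, I would approve only the parental screen.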